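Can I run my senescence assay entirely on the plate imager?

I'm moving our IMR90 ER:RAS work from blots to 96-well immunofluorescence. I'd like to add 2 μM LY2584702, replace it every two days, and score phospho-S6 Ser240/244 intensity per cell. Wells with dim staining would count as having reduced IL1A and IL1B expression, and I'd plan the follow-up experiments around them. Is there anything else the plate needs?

You're using phospho-S6 to stand in for cytokines. In these cells LY2584702 suppresses that signal while IL1A and IL1B mRNA dip only slightly, whichever instrument you use.

First run matched wells with vehicle, drug, scrambled siRNA and two positive controls: combined S6K1/2 siRNA and the mTOR inhibitor Torin1 (25 nM). Image and collect RNA for qPCR on the same day. If staining fades and the controls work but the drug's cytokine effect is small, either power your follow-up for that or switch to double knockdown for stronger suppression.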